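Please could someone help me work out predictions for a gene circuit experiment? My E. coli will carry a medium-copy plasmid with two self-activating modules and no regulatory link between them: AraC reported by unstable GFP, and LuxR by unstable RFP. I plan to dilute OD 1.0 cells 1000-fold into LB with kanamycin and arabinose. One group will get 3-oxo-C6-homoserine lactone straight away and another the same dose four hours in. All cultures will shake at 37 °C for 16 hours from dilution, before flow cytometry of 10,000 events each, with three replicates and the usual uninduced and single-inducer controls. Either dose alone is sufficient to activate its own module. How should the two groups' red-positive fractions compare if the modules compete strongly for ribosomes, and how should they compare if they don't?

A cell diluted to OD 0.001 recovers briefly, then doubles roughly every 25 to 30 minutes in arabinose. With immediate C6, both feedback loops start building together. With delayed C6, AraC has four hours to build first, so LuxR must start in a cell where green may already be claiming ribosomes.

The delay could conceivably lower red by itself, through shorter induction or an older culture. At four hours, however, the culture should be at roughly OD 0.1 to 0.5, with several doublings and the gradual slowdown still ahead. Switching should take a few hours at most, and twelve remain. Slower growth also reduces dilution of LuxR, which helps the loop engage. Timing would matter much more if C6 arrived in stationary phase or barely reached threshold. Giving a C6-only control its dose at four hours would confirm this.

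By 16 hours, the cells are stationary, the unstable reporters reflect recent synthesis and degradation, and some C6 has hydrolysed in the increasingly alkaline LB. Both groups reach much the same condition, however, and each dose is sufficient alone, so this is more likely to alter brightness than to create a large difference in positive fractions.

With strong competition, the delayed group should therefore have a clearly smaller red-positive fraction and more green-only cells, because the established green module denies LuxR the translation needed to cross its threshold. Simultaneous addition should let more cells become red, often at green's expense. Without strong competition, both groups should have similarly high red-positive fractions, close to the C6-only control, with most cells positive for both colours.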